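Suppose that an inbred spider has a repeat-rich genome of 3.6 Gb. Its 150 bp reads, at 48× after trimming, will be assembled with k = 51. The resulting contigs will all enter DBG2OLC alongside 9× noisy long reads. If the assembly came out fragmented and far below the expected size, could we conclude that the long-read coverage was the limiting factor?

Notice that the reads will be compared through intermediaries of unequal reliability. In any such scheme, an intermediary shared by unrelated items creates false connections. The confusion can look just like a shortage of data.

Here the intermediaries are contigs. The deepest probably merge copies of a repeat, the shallowest are often erroneous, and the smallest offer few informative k-mers. The assembly may therefore understate what these long reads can achieve, and blaming coverage could prompt needless sequencing.

The conclusion must wait for a run with selected contigs. Plot depth against length and identify the single-copy band. If the assembler reports k-mer depth, look near 48 × (150 − 51 + 1)/150 = 32. Should the long contigs cluster there, begin with depths of 16 to 48 and lengths above 300 bp. Rerun with `LD 0`, leaving the other settings alone, and compare both N50 and total length. Discarding most contigs, and some 40% of their bases, can raise both figures without a single new read.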